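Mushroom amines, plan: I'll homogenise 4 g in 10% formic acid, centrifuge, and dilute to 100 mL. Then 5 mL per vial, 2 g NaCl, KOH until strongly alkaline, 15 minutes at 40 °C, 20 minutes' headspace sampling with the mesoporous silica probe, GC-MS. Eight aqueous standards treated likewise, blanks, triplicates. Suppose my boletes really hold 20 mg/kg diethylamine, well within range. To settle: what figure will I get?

I start with the amounts: 20 mg/kg in 4 g gives 80 µg, so the extract holds 0.8 mg/L and each vial 4 µg. Formic acid should extract diethylamine efficiently and hold it as an involatile salt until the KOH goes in.

What does my sample vial contain that a standard lacks? It holds the extract of 0.2 g of mushroom, at most roughly 20 mg of solids in 5 mL. To retain a quarter of the amine, that material would need a strong affinity for it. But strong alkali leaves diethylamine neutral, removing ionic binding, and it is too hydrophilic to favour traces of lipid. The 2 g of salt and the potassium formate govern its volatility, so this cancels provided my standards carry the same acid and KOH.

I also wonder about competition, since silica has finite adsorption sites and mushrooms contribute ammonia, other amines and volatiles such as octenol. These would have to occupy a substantial share of the sites to matter. After 25-fold dilution, I estimate microgram amounts or less in the headspace, against hundreds of micrograms of water vapour in samples and standards alike. Ammonia stays mostly dissolved, and both it and the alcohols are weaker bases than diethylamine. Some suppression is possible, and a spiked extract would reveal it, but I see no reason for a large loss with fresh boletes.

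I expect about 20 mg/kg, roughly within 10–20%, from a reading near 0.8 mg/L multiplied by 25 L/kg.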